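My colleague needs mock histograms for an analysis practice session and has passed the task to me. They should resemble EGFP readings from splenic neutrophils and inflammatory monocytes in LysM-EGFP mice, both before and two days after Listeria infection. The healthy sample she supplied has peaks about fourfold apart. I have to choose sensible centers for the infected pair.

Neutrophils and inflammatory monocytes express similar levels of LysM-EGFP in established splenic Listeria infection. I will therefore give the infected curves nearly the same center, since merely broadening the healthy peaks would preserve a distinction that disappears. The evidence is slim, so my exact overlap is only illustrative. To check it, I will gate real CD11b-positive splenocytes by Ly6G and Ly6C, then compare their EGFP in healthy and infected mice at matching settings. I can name cells by brightness only where independent markers confirm the separation. Otherwise, I will call them myelomonocytic.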